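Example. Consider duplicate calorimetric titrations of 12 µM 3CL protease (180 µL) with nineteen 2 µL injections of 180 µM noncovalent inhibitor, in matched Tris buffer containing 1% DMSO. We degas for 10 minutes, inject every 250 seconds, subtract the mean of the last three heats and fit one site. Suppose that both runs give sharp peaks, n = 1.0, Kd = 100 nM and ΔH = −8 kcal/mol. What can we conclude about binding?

The protein concentration divided by Kd gives c = 120, a good range for fitting affinity, stoichiometry and enthalpy together.

Do the last three heats really represent dilution? By then, inhibitor is in roughly threefold excess and its free concentration is about 20 µM, or 200 times Kd, so the sites are about 99.5% occupied. Residual binding contributes roughly 0.005 µcal per injection, against about 2.9 µcal early on, which is far too little to shift the fit. Sharp peaks in both runs give no hint of a slow side reaction, and matched buffer and DMSO keep mixing heats small. The subtraction is sound.

Assuming 25 °C, ΔG = RT ln Kd is about −9.5 kcal/mol. With ΔH = −8 kcal/mol, −TΔS is about −1.5 kcal/mol.

The inhibitor therefore binds one site per protease subunit with a Kd of about 100 nM. In this buffer, binding is driven mainly by enthalpy, with a small favourable entropic contribution.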